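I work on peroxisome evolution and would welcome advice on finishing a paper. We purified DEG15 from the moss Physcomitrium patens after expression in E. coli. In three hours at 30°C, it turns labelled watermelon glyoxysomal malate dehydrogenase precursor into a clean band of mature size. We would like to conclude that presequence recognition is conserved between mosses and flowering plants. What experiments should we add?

Most people would first repeat the reaction with a catalytically dead mutant. Include one, but it can only show that the moss protein does the cutting. Your substrate is the weak point, because unrelated proteases and nonspecifically acting DEG15 release the same mature product. Your band could appear without any conserved recognition.

Base the claim on flowering-plant thiolase and glyoxysomal citrate synthase precursors. Label them, clear them at 50,000 × g for 20 minutes, and add 10 µL of each to separate 10 µL portions of newly purified enzyme. Test 2 mM calcium plus calmodulin against 2.5 mM EDTA/EGTA at 30°C, for three hours and overnight. Both must give discrete mature products, with none in the buffer or mutant reactions.

Be prepared for neither to be cut, even with the cofactors. That could reflect bacterial expression, so it would not demonstrate evolutionary divergence. These conditions are not established for moss, and plant-derived dimer would help you check them. If the preparation fails, express peroxisome-targeted moss DEG15 in an Arabidopsis deg15 knockout and blot for restored thiolase and malate dehydrogenase processing.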